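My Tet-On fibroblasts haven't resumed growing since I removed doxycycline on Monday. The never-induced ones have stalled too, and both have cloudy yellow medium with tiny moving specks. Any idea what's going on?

This is almost certainly bacterial contamination. Cloudy yellow medium with moving specks is the classic picture, and the never-induced cells stalling too means doxycycline withdrawal doesn't explain the arrest.

1. Treat both cultures with 10% bleach for 30 minutes and discard them. Antibiotic rescue is only worth trying for irreplaceable cells, and this experiment would still be uninterpretable.
2. Discard the opened medium, PBS and trypsin they shared, since a common bottle is the likeliest source. To identify it, first incubate a sample of each in fresh antibiotic-free medium at 37°C, alongside fresh medium alone, and look for clouding over two or three days.
3. Clean the hood, incubator, water tray and water bath, which are the next suspects, and ask your neighbours to check their flasks.
4. Thaw an earlier vial into fresh reagents with tetracycline-free serum. Grow it without antibiotics for a week so that nothing is masked, and test for mycoplasma. If it clouds while the medium alone stays clear, try an older freeze.
5. Repeat the experiment with fresh, filter-sterilised doxycycline, keeping a backup flask on its own bottle of medium.

For the next washout, rinse three times, replate and change the medium again the following day, because doxycycline lingers in cells and matrix and can delay recovery even in clean cultures.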